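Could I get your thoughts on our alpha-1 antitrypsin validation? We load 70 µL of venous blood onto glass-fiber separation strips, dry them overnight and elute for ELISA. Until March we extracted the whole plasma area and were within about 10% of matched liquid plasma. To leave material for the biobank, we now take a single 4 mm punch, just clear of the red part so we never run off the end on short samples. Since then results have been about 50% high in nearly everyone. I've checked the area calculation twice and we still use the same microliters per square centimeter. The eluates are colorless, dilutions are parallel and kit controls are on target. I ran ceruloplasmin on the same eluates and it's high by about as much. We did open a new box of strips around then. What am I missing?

My best bet is the punch position. On glass-fiber strips, the first 5 mm or so beyond the red cells can yield nearly twice as much protein per area as the rest, even when it looks clean, and your punch sits in that band. Your microliters per square centimeter is an average that only holds for the whole plasma area. The matching ceruloplasmin bias fits, since proteins rise together there, and your other checks argue against hemolysis or an ELISA fault.

In order, I'd consider:

1. The punch position is unrepresentative. Fix this by cutting the plasma area in half lengthwise, from the red boundary to the tip, and extracting one half while banking the other. Both then contain the full gradient, even on short samples. If your runs are long enough, you can instead take one piece from 5 to 20 mm beyond the red edge, where recovery falls more gently, and calibrate a new volume factor for it.
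2. The new strips hold more plasma per unit area. A shorter plasma run from the same 70 µL would be a clue, and the fix is a new volume factor for that lot.
3. The smaller piece elutes differently, or its dilution factor is wrong. Better recovery is unlikely to explain 50% given your earlier agreement, but check that the spreadsheet uses the current elution volume.

The gradient may differ on your strips, so to separate these, load replicate strips from three or four donors, including the old lot if any remains, and keep matched liquid plasma. Extract one whole, take your usual punch from another, and cut a third into consecutive 5 mm segments from the red edge, keeping buffer per area constant. If the whole area agrees with plasma and the segments nearest the red read high, it's position. If whole areas read high only on the new lot, it's the strips. Include a lengthwise pair to confirm that the halves agree.

If you must keep punching, fix the position beyond the rich band and calibrate with matched samples processed identically, testing across hematocrits and fill volumes. I wouldn't simply divide the results since March by 1.5, because small differences in position matter so much near the red edge. You may be able to rescue them by extracting the banked remainder and adding back the amount measured in the punch.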